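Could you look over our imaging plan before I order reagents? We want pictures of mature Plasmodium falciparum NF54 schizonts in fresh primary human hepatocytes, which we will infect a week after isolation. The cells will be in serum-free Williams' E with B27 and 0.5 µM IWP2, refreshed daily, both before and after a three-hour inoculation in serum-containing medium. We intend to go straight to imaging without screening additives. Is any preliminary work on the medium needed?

The schizonts you photograph reflect the whole medium they grow in. Trouble arises when a mixture is trusted because its parts work: in week-old primary human hepatocytes, forskolin, SB431542, IWP2, DAPT and LDN193189 together poorly support falciparum schizont number and size, although three help individually. Hence the default of one additive, either SB431542 or DAPT for numbers, or IWP2 for size and maturation.

Your complete recipe already improves size and maturation in this system, so you are inferring nothing from separate ingredients. Order the reagents and proceed without a screen.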